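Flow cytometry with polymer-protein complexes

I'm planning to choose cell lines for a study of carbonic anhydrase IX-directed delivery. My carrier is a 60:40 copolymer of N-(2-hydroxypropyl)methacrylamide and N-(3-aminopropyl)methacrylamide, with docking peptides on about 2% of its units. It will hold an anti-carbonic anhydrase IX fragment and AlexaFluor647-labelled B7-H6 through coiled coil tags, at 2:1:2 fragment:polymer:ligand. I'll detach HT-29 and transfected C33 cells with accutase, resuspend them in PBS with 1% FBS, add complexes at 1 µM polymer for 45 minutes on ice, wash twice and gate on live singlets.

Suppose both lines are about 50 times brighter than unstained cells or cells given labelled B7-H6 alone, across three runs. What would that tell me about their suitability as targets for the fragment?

The cytometer measures AlexaFluor647, which is attached to B7-H6, which is in turn docked on the polymer. Anything that holds the polymer on a cell therefore gives signal, whether or not the fragment has bound carbonic anhydrase IX.

The labelled ligand could stick by itself, through either dye or protein. At a matched concentration, however, the B7-H6-only control measures that route, and it contributes only about a fiftieth of the signal.

Ligand docked on polymer has another route. Roughly 40% of the polymer's units carry primary amines, mostly protonated in PBS, and attaching peptides to 2% leaves nearly all of them free. Unlike nearly neutral HPMA carriers, this is a strong polycation, able to bind heparan sulfate and sialylated surfaces at many points. Physiological salt weakens that attraction without abolishing it, and 1% FBS is unlikely to mask 1 µM polymer reliably. Ice suppresses uptake but permits adsorption. The two washes remove free ligand while leaving multivalently bound polymer behind, and the live gate retains coated, intact cells. This route could readily produce a shift of tens of times on its own, and neither control contains polymer to reveal it.

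The 50-fold signal would thus show that the complexes bind both lines, probably in large part through charge, but would not establish either as a suitable target for the fragment. Specific binding may be present underneath, yet antigen-negative cells would probably be bright too. The deciding comparisons are polymer carrying labelled B7-H6 without the fragment, complete complexes on antigen-negative parental C33 cells, and competition with excess fragment lacking the docking tag. The lines are best chosen by staining with directly labelled fragment, without polymer. If the fragment-free carrier is bright, its remaining amines should be acetylated, or the amine content greatly reduced, before studying delivery.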